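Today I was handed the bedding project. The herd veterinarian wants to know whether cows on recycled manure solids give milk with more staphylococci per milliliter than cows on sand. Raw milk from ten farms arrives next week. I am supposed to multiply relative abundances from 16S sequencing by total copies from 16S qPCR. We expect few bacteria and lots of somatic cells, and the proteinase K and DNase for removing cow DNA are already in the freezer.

These scarce bacteria are suspended in a great deal of casein, which will clot around them if I centrifuge the milk untreated. A quick EDTA soak afterward sounds adequate, but with our host depletion it could leave the qPCR totals three- to fourfold lower than early addition would. Every staphylococcal estimate is multiplied by that total.

So each 45 mL gets 3 mL of 0.5 M EDTA, pH 8.0, plus 2 mL TE while it is still whole milk. Then I will spin at 13,000 × g for 20 minutes at 4 °C and confirm that nothing has clotted. All farms must send unspun milk, since mixed handling could pass for a bedding effect.

After depletion I will use lysozyme and mutanolysin, proteinase K, and beads, because beads alone underrepresent staphylococci. Libraries get about 20 first-step cycles and 10 for barcoding.

The signal advantage has only narrow support, and EDTA's influence on community composition is untested. I will therefore quantify and sequence replicate aliquots of one milk prepared in each order before starting.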